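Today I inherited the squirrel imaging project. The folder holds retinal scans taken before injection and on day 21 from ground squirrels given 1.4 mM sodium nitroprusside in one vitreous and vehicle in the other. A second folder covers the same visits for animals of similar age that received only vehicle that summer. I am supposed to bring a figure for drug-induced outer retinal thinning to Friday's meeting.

I could badly understate the thinning if I simply divided one eye by the other. This much nitroprusside can injure both retinas, and subtracting the vehicle eye's change would also cancel real damage. I need that second folder. For each eye, I will compute 1 − day 21 thickness/pre-injection thickness. My figure will be the mean for nitroprusside eyes minus the mean for vehicle-only squirrels, with one value per animal. Since evidence for opposite-eye injury is thin, I will also test the fellow eyes against those squirrels and report any lesions.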